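Dear colleague,

Picture someone repeating a vowel into a microphone while software, told to erase all variation between repetitions, feeds it back through headphones. A recording from those headphones can still contain about half the variation, probably because tracking and filtering are imperfect. Asking for none of something doesn't ensure that you get none.

That brings me to your plan.

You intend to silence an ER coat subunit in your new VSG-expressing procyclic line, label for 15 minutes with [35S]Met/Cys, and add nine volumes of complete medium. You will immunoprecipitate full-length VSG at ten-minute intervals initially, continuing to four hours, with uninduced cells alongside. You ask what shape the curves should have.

Your added medium is like that software command, and actual incorporation is what comes through the headphones. If labeling stops, expect roughly exponential decline, slower after silencing if the subunit is needed. But some lines like yours keep labeling for as long as half an hour, so the band may brighten before it fades. You would then overestimate the half-time. An extra 20% of label stretches the time to reach half the starting signal by about a quarter.

Please measure what your chase delivers. In both cultures, sum cellular and released VSG at 0, 5, 10, 20 and 30 minutes, with and without cycloheximide at 10–100 µg/mL. Unless the drug-free sum is flat, put the lowest effective dose into your chase medium beforehand. Full-length VSG should then fall without an early rise as the released fragment accumulates.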